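An organism's state depends on the route by which it reached its present surroundings. In yeast, the ADH2 promoter drives abundant expression during growth on ethanol. Yet it is weak when a minimal-medium culture uses up its glucose and begins consuming the ethanol it has made, possibly because protein synthesis is restricted by then. The single label "on ethanol" thus covers two different physiological conditions.

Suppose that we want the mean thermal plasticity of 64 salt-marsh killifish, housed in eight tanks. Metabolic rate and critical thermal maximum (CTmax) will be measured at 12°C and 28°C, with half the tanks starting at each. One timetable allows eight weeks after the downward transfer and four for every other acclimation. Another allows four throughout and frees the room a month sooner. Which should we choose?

The label "at 12°C" also covers two routes, one direct and one through warm acclimation and a CTmax trial. Yeast gives us reason to question their equivalence, but the outcome is a fact about killifish. After four cold weeks, warm-first fish still have about 1°C higher CTmax and lower metabolism, probably because cold acclimation is slow, heat hardening lasts, or both. The shorter timetable would understate CTmax plasticity and overstate metabolic plasticity.

Cold-first fish show no detectable carryover when warm, so equal numbers in each order only halve the bias. Choose the longer timetable. Eight weeks should help but is not known to suffice, so look for a plateau in spare fish with the same history, sampling different individuals each time. Measure metabolism before CTmax. Include a temperature-by-order interaction in the analysis, and contrast the orders at each temperature with confidence intervals. If they still differ only in the cold, estimate mean plasticity from the first period's measurements.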